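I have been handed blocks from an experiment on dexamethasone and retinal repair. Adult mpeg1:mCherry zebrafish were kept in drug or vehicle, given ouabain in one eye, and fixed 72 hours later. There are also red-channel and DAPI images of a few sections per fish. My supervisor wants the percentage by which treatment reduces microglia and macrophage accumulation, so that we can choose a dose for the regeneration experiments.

That percentage depends on two counts, so I need to know what each includes. Red cells would serve in healthy retina, where practically all leukocytes carry the signal. Three days into this lesion, many macrophage-like cells do not. If treatment changes reporter expression, I could mistake that for a change in cell number. I cannot assume the error cancels between groups.

I will cut fresh 5 µm sections and stain for L-plastin with DAPI. In three or four non-adjacent sections per fish, I will count intact inner retinal nuclei wrapped in L-plastin-positive cytoplasm, red or not, leaving out swallowed pyknotic nuclei. Each count gets expressed per 100 µm of outer nuclear layer base.

L-plastin includes other leukocytes, so both groups need Mpx and H&E on adjacent sections. I want scarce neutrophils and mostly vacuolated cells containing debris. If neutrophils are common, I will subtract their density.

Using one average per fish, the reduction is 100 × (1 − treated mean / vehicle mean). Nobody has given me a trustworthy figure for the missed fraction, so I will record it separately for each group.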